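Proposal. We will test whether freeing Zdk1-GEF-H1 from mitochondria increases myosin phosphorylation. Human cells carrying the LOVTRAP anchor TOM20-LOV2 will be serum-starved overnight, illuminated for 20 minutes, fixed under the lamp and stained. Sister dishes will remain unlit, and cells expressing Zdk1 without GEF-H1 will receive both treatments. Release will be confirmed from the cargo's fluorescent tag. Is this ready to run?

Review. Blue light might itself alter myosin, but the illuminated cells lacking the GEF-H1 fusion cover that. I also considered whether confirming release vouches for more than it can, since early success often conceals failure at a later, harder step. With this anchor, that step is recapture. GEF-H1 leaves normally but returns poorly, probably because the anchor aggregates, and even an improved version recovers in only about half of cells after long illumination.

That problem requires a phase in which released cargo is supposed to go back, and this design has none. Stimulated cells are fixed while still lit, and the baseline comes from separate dishes that are never illuminated. Release is the whole job, it is observed directly, and the plain anchor does it adequately. Run the experiment as written.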